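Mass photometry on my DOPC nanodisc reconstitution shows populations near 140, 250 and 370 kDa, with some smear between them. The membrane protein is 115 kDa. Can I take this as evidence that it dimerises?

Not on its own. The masses fit empty discs at about 140 kDa, discs with one copy at 250, and discs with two at 370, assuming an MSP1D1-sized scaffold. But two copies can share a disc by chance without interacting. The 370 population could also include a loaded disc stuck to an empty one, and the smear probably reflects variable lipid content.

Start by comparing the counts with random loading. Poisson statistics predict that the number of doubles is roughly the singles squared divided by twice the empties, so 1,000 empties and 500 singles would give about 125 doubles. A large excess hints at association, though the comparison fails if you've enriched loaded discs by affinity or SEC.

The better test is to reconstitute at about 2, 5 and 20 discs per protein, keeping lipid to scaffold constant. Chance doubles will dwindle relative to singles as the discs increase, whereas a stable dimer will persist. A weak dimer may also disappear, so a negative result doesn't exclude one. Run empty discs alongside to confirm the 140 assignment, and measure at around 10 and 30 nM to see whether discs are reversibly sticking together.

If the doubles persist, back that up with crosslinking or FRET in liposomes at low protein density, ideally with an interface mutant. For now, you can report discs consistent with one and two copies.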